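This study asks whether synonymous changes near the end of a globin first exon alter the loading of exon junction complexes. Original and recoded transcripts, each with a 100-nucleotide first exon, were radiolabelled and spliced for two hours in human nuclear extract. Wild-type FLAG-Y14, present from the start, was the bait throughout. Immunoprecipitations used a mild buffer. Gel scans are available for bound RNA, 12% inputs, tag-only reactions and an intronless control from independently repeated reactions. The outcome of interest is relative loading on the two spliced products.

The bound bands arise when eIF4A3 clamps onto the first exon during splicing and MAGOH–Y14 secures it. Capturing Y14 then captures the RNA, and the gel separates finished mRNA from precursor and intermediates.

Mild-buffer recovery can overstate loading when eIF4A3 is the bait, since that protein also associates with splicing complexes on RNA that has no deposition site. Such experiments call for 1% Empigen BB, which the assembled core tolerates without crosslinking and the looser association does not. The bait here is Y14, which is not expected to recover those site-free RNAs even under mild conditions. The existing scans will therefore be analysed in the standard way.

1. The spliced mRNA band will be quantified in every lane, using unsaturated exposures, equal-sized boxes and the same local background correction. Other species will be excluded from the main outcome.

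2. Controls will be inspected before the constructs are compared. The original spliced product must be clearly above its tag-only control, and intronless RNA must be close to background. Failed runs will be reported and repeated.

3. Recovery will be calculated as R = 0.12 × (P − B) ÷ I, where P is the pulldown signal, B is the matching tag-only signal and I is the spliced band in the input. Using that band as the denominator matters most, because recoding may change splicing efficiency and thus the amount of product available.

4. Recovery of the recoded product will be divided by that of the original within each run. Individual ratios will be shown with their geometric mean and a 95% confidence interval calculated on the log scale.

5. Splicing efficiency will be reported separately from the input lanes.

A ratio consistently below one will be read as reduced loading or retention on the recoded exon. Because capture is incomplete, recoveries will not be presented as absolute occupancy.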